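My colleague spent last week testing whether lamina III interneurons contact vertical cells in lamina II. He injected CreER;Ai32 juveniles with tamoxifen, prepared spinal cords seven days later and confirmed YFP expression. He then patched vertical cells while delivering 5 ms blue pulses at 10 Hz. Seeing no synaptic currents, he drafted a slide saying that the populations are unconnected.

The slide is premature because nothing shows that the interneurons fired. So soon after induction, expect only a millivolt or two of depolarization despite visible YFP. He should repeat after three weeks or more, treating that as a starting estimate from a single driver.

He should also patch labelled cells and score spikes from rest at 0.1, 2 and 10 Hz under his mapping light. Parvalbumin cells in slices manage 10 Hz, but other populations in other conditions falter at 2 Hz. Silence becomes interpretable only once presynaptic firing is reliable.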